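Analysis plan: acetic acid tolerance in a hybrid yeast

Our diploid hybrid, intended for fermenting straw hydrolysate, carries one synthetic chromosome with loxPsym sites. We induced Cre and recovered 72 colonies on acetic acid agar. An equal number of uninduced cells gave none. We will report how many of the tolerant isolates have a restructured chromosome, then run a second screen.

All 72 isolates will be classed as candidates until genotyped. The empty control establishes that growth required induction, but leaves background within the induced culture unmeasured. Recombination kills or slows cells, favoring those that escape it, so more than half could be unrearranged. That expectation rests on limited haploid evidence, and we will measure the fraction in our hybrid.

**Primary estimate.** We will test randomly chosen isolates by PCR across loxPsym sites, giving the positive fraction p. We will sequence a random subset of negatives and examine split reads and coverage, giving their rearranged fraction q. We will report p + (1 − p)q, with counts and uncertainty.

**Second screen.** The parent will receive a URA3/LEU2 cassette between opposed wild-type loxP sites, which Cre inverts to make cells heritably Leu+. After confirming that the unswitched strain requires leucine, we will select on leucine-free agar with just enough acid to stop the parent. These isolates will get their own genotyping estimate, since switching records only Cre activity.

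**Causation.** Attributing tolerance to a change will require backcrossing and reconstruction.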